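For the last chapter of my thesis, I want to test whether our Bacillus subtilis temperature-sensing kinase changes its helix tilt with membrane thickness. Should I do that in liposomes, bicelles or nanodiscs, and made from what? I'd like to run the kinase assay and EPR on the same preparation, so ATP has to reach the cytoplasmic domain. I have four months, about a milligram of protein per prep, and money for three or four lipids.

I'd use liposomes made from 14:1, 18:1 and 22:1 PC, adding 20:1 if affordable. They stay fluid at 25 °C and set thickness without a scaffold or detergent interfering. Assuming this is DesK, it is also known to work in liposomes.

1. Spend the first month confirming that your spin-labeled mutants are active and respond to thickness. Remove reducing agents if using MTSL.
2. Split each prep across all lipids, about 250 µg each. Start at 40:1 lipid to protein by weight, destabilize the vesicles with Triton X-100, and remove it with Bio-Beads at room temperature.
3. Float the vesicles on sucrose and measure orientation by protease accessibility. ATP reaches the outward-facing kinase domains, so normalize activity to that fraction.
4. Assay an aliquot at 25 °C and pellet the rest for EPR, which sees both orientations.
5. Measure depth by power saturation at three or four sites along one helix, also at 25 °C. Use DEER as supporting evidence, since cooling thickens bilayers and may switch a cold sensor.

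If too little faces outward by week six, switch to MSP1E3D1 nanodiscs with the same lipids. They expose both faces, but cost more protein, and the belt can blunt thickness differences. I'd skip bicelles, since their detergent and temperature-dependent structure confound the comparison.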